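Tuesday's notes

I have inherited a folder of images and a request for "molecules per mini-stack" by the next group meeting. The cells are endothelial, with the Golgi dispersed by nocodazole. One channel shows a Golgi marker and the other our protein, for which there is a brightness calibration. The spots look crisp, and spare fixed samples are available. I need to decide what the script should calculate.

What am I dividing by? Using the spot count assumes one stack per spot, yet nocodazole can leave stacks in twos. If half my spots are like that, I have three stacks for every two spots. With equal protein per stack, my answer would be 1.5 times too large. Taking a median would not rescue a mixture like this, and a pair about 1.2 μm long would slip through a generous size filter.

So I need lengths. I'll draw outlines from the marker alone and keep touching partners together. For each outline I'll save the long axis, L, and our protein's integrated signal minus background. I'll look at kinked shapes myself, since two stacks often join at an angle.

Next I need l, the length of a lone stack. I can start at 0.6 μm, but I'll ask for electron microscopy under our conditions. I must also deconvolve, or blur could promote singles to pairs.

The script will assign n = max(1, round(L/l)), switching from one to two near 0.9 μm. Threes should be rare, so I'll inspect them for crowding or leftover ribbon. Then it will convert signal to molecules and return Σ molecules / Σ n over each cell's accepted outlines. My measured fraction of pairs goes on the same slide.

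I shouldn't take one half on trust, since other groups' findings are mixed. Do my pairs carry double the signal, and does a singles-only calculation agree? If not, I may have misclassified them, or their composition differs, and I'll show the classes separately. I'll also hunt for short spots with double brightness, which could be pairs pointing along z, and rerun with different thresholds and values of l to report the spread. The spare samples can go for super-resolution, because length cannot tell me whether I have two stacks or one big one.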